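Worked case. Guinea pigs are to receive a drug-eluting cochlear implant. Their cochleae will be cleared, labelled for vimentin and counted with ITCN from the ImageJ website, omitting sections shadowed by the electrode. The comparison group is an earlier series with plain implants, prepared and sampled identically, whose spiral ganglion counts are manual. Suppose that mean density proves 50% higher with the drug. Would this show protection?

Electrode shadows might be expected to distort the counts, but the affected sections are left out of both series.

More serious is that the measuring method changes along with the treatment. Whenever two groups are scored under different rules of detection, the more lenient rule gives its group a surplus, which is easily credited to the treatment.

In this case the drug group gets the lenient rule. ITCN is distributed in two versions, and the ImageJ website's is reported to have its threshold fixed at 0.0. Its counts run at about 1.6 times manual ones, probably because slight peaks in brightness are scored as neurons. A useless drug could thus appear to raise density by 60%, and a rise of 50% would not show protection.

The new series should be counted with the UC Santa Barbara version at threshold 0.1, ideally together with the earlier images. Where recounting is impossible, multiply the whole-cochlea mean obtained at 0.0 by about 0.63, leaving the manual counts alone. The ratio between groups becomes 1.5 × 0.63, or about 0.95. The factor is too rough to exclude a modest benefit, so refine it by counting a subset of the same areas from every turn blind by hand, and dividing that total by the plug-in's.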